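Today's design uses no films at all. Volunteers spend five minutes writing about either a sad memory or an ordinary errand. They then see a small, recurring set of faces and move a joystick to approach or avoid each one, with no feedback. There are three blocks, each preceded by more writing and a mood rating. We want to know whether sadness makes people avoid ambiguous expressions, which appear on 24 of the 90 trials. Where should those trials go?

Put all 24 in the opening block, and preregister that group comparison. You probably wanted eight per block, since the writing is repeated. But people can report renewed sadness every time while its hold on their choices weakens sharply. An even split may cost you a third to a half of the effect, so you would need two or three times as many volunteers. Save the obvious expressions for later, apart from essential fillers. Evidence for this decline is limited, so plot your pilot's group difference in avoidance block by block. Ratings cannot check it for you.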